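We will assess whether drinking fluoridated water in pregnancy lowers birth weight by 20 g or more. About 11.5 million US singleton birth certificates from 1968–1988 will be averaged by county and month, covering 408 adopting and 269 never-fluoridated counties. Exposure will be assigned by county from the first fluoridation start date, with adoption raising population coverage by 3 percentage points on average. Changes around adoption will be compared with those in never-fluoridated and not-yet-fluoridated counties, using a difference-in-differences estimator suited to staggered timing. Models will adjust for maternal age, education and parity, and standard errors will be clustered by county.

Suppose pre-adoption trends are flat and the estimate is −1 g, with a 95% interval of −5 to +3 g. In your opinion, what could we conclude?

Let's start with what adoption actually changes. We label a whole county as exposed when its first water system starts fluoridating, but coverage rises by only 3 percentage points on average. So roughly 97 of every 100 mothers have the same water status as before, and we average their babies together with those of the three who switched.

How much could that hide? Suppose drinking fluoridated water really lowers birth weight by 20 g. The county mean then falls by 0.03 × 20, or 0.6 g. That sits comfortably inside our interval of −5 to +3 g, and so does zero. For the interval to exclude a 20 g individual effect, coverage would have to rise by more than about 25 points, eight times what we have.

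We can also run it backwards. Dividing by 0.03 gives a rough estimate of −33 g per newly exposed pregnancy, with an interval of about −170 to +100 g. That assumes births track population coverage and ignores uncertainty in the coverage figure. Flat pre-trends and a suitable estimator support the county comparison, but they cannot undo this dilution, and the 11.5 million births are already reflected in the interval.

So we can conclude that adoption, as coded here, changed county mean birth weight little, with a fall of more than about 5 g unlikely. We cannot say whether drinking fluoridated water lowers birth weight by 20 g. For that, we need counties where coverage jumped substantially, or mothers' residences linked to individual water systems.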